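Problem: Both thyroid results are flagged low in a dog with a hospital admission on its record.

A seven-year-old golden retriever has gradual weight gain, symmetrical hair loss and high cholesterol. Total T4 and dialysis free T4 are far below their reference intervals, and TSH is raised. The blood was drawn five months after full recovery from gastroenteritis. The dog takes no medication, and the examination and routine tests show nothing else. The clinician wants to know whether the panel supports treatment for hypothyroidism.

Read the panel in the usual way. It supports primary hypothyroidism.

Low total and free T4 can mislead when blood is drawn during another illness. Illness can lower both in a dog with a healthy thyroid, even when free T4 is measured by dialysis. How often this happens is uncertain, because the evidence is limited and laboratories' findings are mixed. For such a patient, you would check your own laboratory's figures for sick euthyroid dogs with low total T4 and retest after recovery, two to four weeks after discharge.

This sample was drawn five months after recovery, with no evidence of another disease. The old gastroenteritis cannot account for the results, and there is no recovery left to wait for. Proceed as follows.

1. Confirm that the report belongs to this patient and uses the testing laboratory's canine reference intervals.

2. Check the size of the shortfall. The lower reference limit multiplied by the assay's coefficient of variation near that limit gives a borderline margin, usually around 1 pmol/L for free T4. A result far below the limit is convincingly low.

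3. Interpret the hormones alongside the clinical findings. Low total T4, low free T4 and raised TSH, together with these coat, weight and cholesterol changes, justify the diagnosis.

4. Record the baseline weight and signs, and start levothyroxine under the practice's usual protocol.

5. Recheck in about four to eight weeks, measuring total T4 four to six hours after a dose, preferably at the same laboratory. Adjust treatment according to that result and the clinical response.

6. Allow several months for the coat to regrow. If the dog fails to improve despite adequate hormone concentrations, review the diagnosis as you would for any patient.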